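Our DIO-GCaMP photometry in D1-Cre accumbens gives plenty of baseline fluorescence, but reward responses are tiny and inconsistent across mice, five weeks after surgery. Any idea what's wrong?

My best bet is that the fibers are sampling different parts of the accumbens, or sitting outside the best expression. D1 reward responses vary between core and shell, and consumption inhibits many medial shell neurons, so the bulk signal can nearly cancel. Bright baseline is weak reassurance, since it can come from tissue and patch cord autofluorescence. The fix is to target one subregion, with the tip within about 200 microns of the expressing cells.

Next comes the task and its alignment. Predictable rewards in sated mice give small responses, and variable retrieval times smear the average. Align to the first lick and the cue separately, and restrict food to about 85 to 90% of free-feeding weight if your protocol allows.

Processing can also shrink a real signal. Background inflates the denominator of dF/F, and a 405 nm reference can carry some calcium signal, so inspect both raw channels before correction. Bleach the patch cord overnight and use about 20 to 50 microwatts at the tip. Overexpression is the last candidate, especially with undiluted virus near 10^13 vg/ml, because unhealthy cells can be bright but unresponsive. Five weeks is otherwise a good time to record.

The quickest test is one session with 20 to 30 unsignaled sucrose rewards at variable intervals, followed by a few air puffs or a brief pickup. Clear spontaneous or evoked transients mean the preparation works. If surprise rewards also work, change the task, and if only rewards fail, suspect the subregion. A trace that stays flat throughout points to expression, a missed target or optics. Running a known good mouse on the same rig will check the optics.

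Then perfuse your best and worst responders and map their fiber tips, looking at native GCaMP before any GFP staining. If many nuclei are filled, pilot threefold and tenfold dilutions. If placement and cells look healthy, try the core or use a miniscope to separate excited and inhibited neurons.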